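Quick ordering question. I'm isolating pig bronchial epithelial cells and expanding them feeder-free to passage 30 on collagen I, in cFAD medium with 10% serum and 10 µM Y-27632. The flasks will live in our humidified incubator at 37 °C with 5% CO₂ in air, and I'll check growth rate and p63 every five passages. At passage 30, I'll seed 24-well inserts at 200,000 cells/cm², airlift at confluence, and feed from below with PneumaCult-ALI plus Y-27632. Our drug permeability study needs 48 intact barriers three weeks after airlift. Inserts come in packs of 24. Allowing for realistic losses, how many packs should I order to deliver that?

Two packs would leave us no spares, while three would let us lose a third of the inserts. If we budget for 15 to 20% going to edge leaks, pipette damage and contamination, 72 gives us about 58 to 61 barriers. That arithmetic assumes inserts fail independently, though, and all of ours will come from one culture with one history.

Compared with the freshly isolated cells for which that allowance makes sense, ours will have spent thirty passages in serum and ROCK inhibitor without feeders. We will have selected for attachment and division for months, without ever asking the cells to seal. Airway basal cells can keep growing well after their ability to differentiate and form tight barriers has declined. Growth rate and p63 would not warn us, since both can look healthy in cells that make a leaky, squamous layer at airlift. We could then lose nearly every insert together, and a fourth or fifth pack would fail with the rest.

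The other conditions worry us less. Our seeding density should give prompt confluence, and the incubator settings and basal feeding are standard. Keeping Y-27632 after airlift could influence differentiation, but it is a weaker reason to expect wholesale failure than the long expansion, and removing it would not reliably restore lost capacity.

Do we need that much expansion for cell numbers? At 0.33 cm² each, the inserts take 66,000 cells apiece, or about 4.8 million for 72. A pig bronchial isolation should comfortably supply that within two or three passages, and the permeability study needs intact barriers rather than old cells.

Let's order three packs and seed them at passage 2 or 3 instead of passage 30. We can be reasonably confident of 48 barriers that way. Failure at passage 30 isn't proven for our cells, but it is a substantial risk that spare inserts cannot cover.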